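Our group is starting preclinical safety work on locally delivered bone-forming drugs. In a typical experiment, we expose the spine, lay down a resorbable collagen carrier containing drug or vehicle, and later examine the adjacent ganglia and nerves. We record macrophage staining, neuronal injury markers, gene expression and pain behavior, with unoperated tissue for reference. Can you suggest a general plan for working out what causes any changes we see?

The customary approach compares drug with vehicle and assigns whatever they share to surgery, especially when ATF-3 is raised. Its flaw is that the groups also share an implant. Vehicle-soaked collagen can cause macrophages to gather in nearby ganglia and nerves, apparently without direct contact. Surgery by itself can give an equally strong ATF-3 response with less accumulation, so the customary reading overstates surgery's role and understates the implant's.

The essential remedy is to use three operated groups with identical exposure: no implant (S), carrier with vehicle (V), and carrier with drug (D). Keep your unoperated reference (B), which cannot stand in for S. For each outcome, S − B estimates the surgical effect, V − S the implant effect, and D − V the added drug effect.

Schedule collections at roughly one, three and seven days. Injury markers respond first, drug-driven transcripts may peak next, and macrophages may stand out only at the last visit. Quantify them as stained cells per area in both ganglion and nerve, using ED1 in rats, because bulk CD68 expression can blur real differences.

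Decide the cause of injury and the cause of recruitment independently. When V and S agree on ATF-3 but V has more macrophages, surgical injury is insufficient to explain them. Before treating this as a safety problem, look at your behavioral and expression data. Late macrophages without pain or inflammatory gene activity may be doing repair or resorption work.

For experiments lacking S, describe a shared increase as occurring in both implanted groups without a detectable drug contribution. Mention the soaked carrier as a probable factor that remains confounded with the operation.

The supporting evidence is narrow and may not apply to implants enclosed in the disc space, so measure V − S for each material. Include a saline-soaked carrier to isolate the vehicle's role, and carrier-free drug to examine an interaction.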